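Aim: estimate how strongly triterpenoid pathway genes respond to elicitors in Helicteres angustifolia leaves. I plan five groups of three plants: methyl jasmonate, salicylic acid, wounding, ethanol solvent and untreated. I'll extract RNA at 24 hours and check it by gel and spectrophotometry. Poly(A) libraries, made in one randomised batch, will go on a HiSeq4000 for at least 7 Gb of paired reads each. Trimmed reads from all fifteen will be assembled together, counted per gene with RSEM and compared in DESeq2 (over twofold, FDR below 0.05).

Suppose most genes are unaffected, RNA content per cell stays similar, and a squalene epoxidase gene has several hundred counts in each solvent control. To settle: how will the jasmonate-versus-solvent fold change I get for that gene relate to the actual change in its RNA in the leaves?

RNA sequencing samples fragments from a library, so a gene's count depends on its share of the RNA, its length and the sequencing depth. When the same gene is compared between treatments, length and sequence-specific biases largely cancel. The joint assembly gives every sample the same reference, and the single randomised batch keeps library preparation from tracking treatment.

Counts are still relative, and DESeq2 scales each library by the median ratio of its counts to a reference across genes. This would mislead if jasmonate shifted most transcripts in one direction. Here most genes are unaffected and RNA content per cell stays similar, so the median provides a stable baseline. Even if a few strongly induced defence genes take up many reads, the scaling corrects for that.

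Several hundred counts in each control also make a sound denominator. Counting noise at that level is roughly 5% per sample, so differences between plants will dominate the uncertainty. If plants vary by roughly 20 to 30%, three per group would give a 95% interval extending about 1.5-fold either side of the estimate. That limits precision without pushing the result systematically up or down. Both groups receive ethanol, so the comparison isolates the effect of adding jasmonate.

The measured fold change should therefore be an approximately unbiased estimate of the actual change in this gene's polyadenylated RNA, averaged over the sampled leaf tissue at 24 hours. A true fourfold rise should read as about fourfold, or a log2 fold change near 2. I will report the DESeq2 estimate with its confidence interval, with no further correction.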